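When does a trusted protocol make an active sample look idle?

Clusters of the enzyme CaMKII are detected by spinning them into a pellet. A moderate spin collects those of the alpha form but leaves most beta clusters suspended, probably because they are smaller or looser. Beta seems unable to cluster until it is spun harder.

The yeast complex CORVET ties membranes together, yet looks inactive on vesicles formulated for its relative HOPS. It needs five to ten times more of one signalling lipid. In both cases, conditions sufficient for an easy subject hide a demanding one.

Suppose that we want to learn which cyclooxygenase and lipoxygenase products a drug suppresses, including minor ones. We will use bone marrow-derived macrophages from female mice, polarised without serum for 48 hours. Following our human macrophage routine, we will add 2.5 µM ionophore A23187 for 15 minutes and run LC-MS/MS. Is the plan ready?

Here too, the setting was chosen on another subject. Human macrophages correspond to alpha and HOPS, and the ionophore pulse to the spin or vesicle recipe. If the mouse cells barely respond, minor products will be missing even without drug, and their suppression will go unseen.

Ionophore can indeed be weak in these cells. Unlike the parallels, the supported remedy changes the stimulus itself: Staphylococcus aureus-conditioned medium can give substantially more of both product families, possibly through sustained activation. Results vary between labs, so amend the plan and verify it.

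1. Obtain one batch of ready-made, sterile-filtered conditioned medium.
2. Add 15 µL to 1.5 mL PBS with 1 mM calcium chloride per well, for 3 hours at 37 °C.
3. Include 1% uninoculated broth controls and a cell-free blank, and check viability.
4. Before testing the drug, confirm that each product class rises above vehicle. If induction is poor, titrate dose and duration.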